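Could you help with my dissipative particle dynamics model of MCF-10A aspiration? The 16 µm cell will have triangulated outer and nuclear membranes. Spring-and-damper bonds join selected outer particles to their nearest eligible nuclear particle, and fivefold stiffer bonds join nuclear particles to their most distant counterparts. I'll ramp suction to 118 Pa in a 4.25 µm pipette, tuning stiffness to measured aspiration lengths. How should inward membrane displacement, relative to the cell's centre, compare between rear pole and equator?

Let's trace the pull. Taking 4.25 µm as the diameter, 118 Pa gives roughly 1.7 nN. The tongue's bonds pull on the front of the nucleus, whose stiff diametric bonds pull on its back, which pulls on the rear membrane. Those diametric bonds barely resist the front moving out while the back moves in, since their lengths stay unchanged. Equatorial bonds lie across this motion and mostly just tilt.

Could uniform shrinkage mask that? If we conserve volume, a 4 µm tongue removes roughly 50 µm³, reducing the radius by only about 0.07 µm. Transmitting even a tenth of the tongue's travel would exceed that.

Would calibration cancel it? Real cells spread load through cytoplasm and a crosslinked network, whereas ours channels it along an axis. Matching aspiration length constrains the front, so we can fit well with the wrong rear shape.

We should therefore expect clearly greater inward displacement at the rear pole, as flattening or a dimple, with the equator moving little or bulging slightly. Its size depends on membrane stiffness, but it is largely a wiring artefact. Let's refit with a distributed, locally connected network and compare both rear contours with the aspiration images.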